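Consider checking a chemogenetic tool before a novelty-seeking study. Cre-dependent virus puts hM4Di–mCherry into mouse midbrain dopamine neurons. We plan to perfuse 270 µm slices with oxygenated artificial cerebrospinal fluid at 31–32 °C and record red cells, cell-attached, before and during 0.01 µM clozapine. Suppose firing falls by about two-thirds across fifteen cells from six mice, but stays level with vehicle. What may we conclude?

The main alternative to weigh is that clozapine slows these cells through their own receptors, which your vehicle comparison would not reveal. Concentration and direction both matter here. You are applying 10 nM, enough to activate hM4Di substantially but roughly an order of magnitude below clozapine's affinity constant at D2 receptors. Any blockade of D2 autoreceptors would also relieve inhibition and tend to increase firing.

Clozapine does bind some histamine, serotonin, muscarinic and adrenergic receptors in the low nanomolar range. To remove two-thirds of firing by blocking them, however, it would have to interrupt a large ongoing excitatory drive. Dopamine neurons in slices fire mainly through intrinsic pacemaking, with their long-range inputs severed. A small native effect is possible, but one this large is unlikely. By contrast, Gi signalling and the opening of potassium channels readily explain it.

Rundown could also lower firing during a recording, but cell-attached recording leaves the cytoplasm intact, and level firing over a matching period in vehicle argues directly against it.

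You could reasonably conclude that the tool works: 10 nM clozapine suppresses spontaneous firing of hM4Di–mCherry-expressing midbrain neurons by about two-thirds in slices, most plausibly through hM4Di. Describe this as strong inhibition, since the cells are not completely silenced on average. Recording a few mCherry-only cells would formally confirm receptor dependence, and I would expect little change in them. The result justifies moving to the novelty-seeking study, where you will need to establish a systemic dose and give the same clozapine treatment to mice lacking hM4Di, because the slice does not establish brain exposure or behavioural specificity.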